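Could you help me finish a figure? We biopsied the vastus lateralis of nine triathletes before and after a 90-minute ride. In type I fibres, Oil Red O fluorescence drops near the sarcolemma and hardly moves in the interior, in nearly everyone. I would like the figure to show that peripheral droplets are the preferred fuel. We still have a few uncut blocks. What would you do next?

I would use those blocks first, because the dye alone could give you this pattern. Oil Red O weights the signal towards the edge and can miss interior depletion. Agreement among your athletes is no protection, since they all had the same stain.

Cut each athlete's two biopsies onto one slide, fix, and label fibre type and laminin. Add BODIPY 493/503 for 20 minutes away from light, then image by the next day at 488 nm excitation, noting the emission range. Measure at least 13 fibres of each type per biopsy. Holding thresholds constant, express stained area as a percentage of region area for the interior and for 2 and 5 µm borders. Then test whether the change over time differs by region.

If the interior empties about as much as the border, drop the preferred-fuel claim. If the border still loses more, the claim is stronger, although BODIPY has had little independent validation and electron microscopy would be worthwhile. Your overall finding of type I depletion is much less vulnerable.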